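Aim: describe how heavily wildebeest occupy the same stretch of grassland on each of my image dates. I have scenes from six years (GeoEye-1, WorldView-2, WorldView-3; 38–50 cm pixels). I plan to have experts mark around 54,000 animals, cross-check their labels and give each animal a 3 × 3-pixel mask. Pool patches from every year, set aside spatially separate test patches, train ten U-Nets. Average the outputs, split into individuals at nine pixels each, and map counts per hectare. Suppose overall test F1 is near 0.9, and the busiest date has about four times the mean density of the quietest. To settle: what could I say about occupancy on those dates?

Your detector responds to small spots contrasting with grass, so pixel size, sun angle and ground colour could change its performance between dates. To manufacture a fourfold difference, though, it would have to find only about a quarter as many of the animals on one date, or add several false detections for every real one. A pooled F1 can conceal a weak year, particularly a sparse one, but you train on every year and score near 0.9 on separate ground. Differences of roughly 10–20% are much more plausible. Even recalls of 0.7 and 0.95 at the unfavourable extremes would leave about a threefold contrast.

The nine-pixel rule might seem to favour finer imagery, where an animal covers more pixels. However, you train with nine-pixel masks at every resolution, so the networks learn to draw about that area per animal. Merging in tight herds would mostly lower the busiest count, understating the contrast.

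Zebra and similar grazers will also give spots, even where wildebeest are absent. They add some uncertainty to absolute densities, but are unlikely to explain a fourfold change where migratory wildebeest dominate the herds.

You can reasonably say that this grassland held about four times the density of wildebeest, including some similar-sized companions, on the busiest date as on the quietest, and map where they concentrated. Give precision and recall by date, and avoid ranking dates that differ by only 10–20%. These are descriptions of occupancy at the moments imaged, as you intend, and do not measure season-long use or population trends.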